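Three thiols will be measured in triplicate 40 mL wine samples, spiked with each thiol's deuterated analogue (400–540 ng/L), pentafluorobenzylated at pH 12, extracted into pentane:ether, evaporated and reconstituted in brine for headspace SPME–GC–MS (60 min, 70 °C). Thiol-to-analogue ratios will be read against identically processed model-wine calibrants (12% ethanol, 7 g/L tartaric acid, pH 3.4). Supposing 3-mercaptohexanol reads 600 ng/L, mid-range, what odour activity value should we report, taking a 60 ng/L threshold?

We will report an odour activity value of 10, from 600 ng/L divided by 60 ng/L. Real wine contains phenolics and other volatiles that could reduce derivatization yield, extraction or fibre uptake relative to model wine. To bias the result, however, they would have to affect the thiol differently from its deuterated analogue. The analogue is added before processing, at a similar concentration, and behaves almost identically, so these losses cancel in the ratio. The reading is also mid-range, and even a residual error of 20% would give a value of 8 to 12. At about ten times its threshold, 3-mercaptohexanol is a likely contributor of grapefruit and passion fruit aroma.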